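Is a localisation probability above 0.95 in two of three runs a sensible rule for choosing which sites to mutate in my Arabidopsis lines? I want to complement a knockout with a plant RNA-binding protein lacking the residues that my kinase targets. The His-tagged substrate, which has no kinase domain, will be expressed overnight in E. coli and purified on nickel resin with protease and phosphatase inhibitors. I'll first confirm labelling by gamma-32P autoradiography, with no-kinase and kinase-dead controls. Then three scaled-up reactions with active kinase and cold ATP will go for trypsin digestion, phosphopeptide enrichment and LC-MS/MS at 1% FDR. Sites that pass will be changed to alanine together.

Your substrate spends a night inside E. coli before it ever meets your kinase. It has no kinase domain, so autophosphorylation is not a concern, but the host has some serine, threonine and tyrosine phosphorylating activity. Modification of a foreign protein is usually slight, though any phosphate it acquires will be protected by your inhibitors during purification.

Would the autoradiograph reveal that phosphate? It would not, because it records only label added during the reaction. Both negative lanes could be blank while the substrate already carries unlabelled phosphate. Those lanes deal with contaminating kinase activity in the tube, but say nothing about earlier events.

After digestion, the enrichment resin collects phosphopeptides whatever their origin, making even a rare bacterial modification detectable. Such a peptide could be correctly identified at 1% FDR, localised above 0.95 and found in all three runs, since each reaction starts with the same material. The risk is modest, but an unnecessary alanine could disturb RNA binding, and you would discover the problem only as a misleading phenotype months later.

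What about a real target that goes the other way? If it lies among adjacent serines, its probability may be split between them, and if it lies in an arginine-rich stretch, trypsin may leave a fragment too short to identify. It would escape mutation and remain available to the kinase in your plants. Relaxing the threshold would not recover missing peptides, so the cutoff itself is reasonable.

Keep the rule, but run matched kinase-dead reactions from the same substrate preparation through the mass spectrometry. Mutate passing sites that appear only with active kinase or rise clearly in intensity, and leave those equally abundant in both. Then put the combined alanine protein through your existing radiolabelling assay before transforming plants. If labelling falls to near background, make the lines. If substantial signal remains, map the remaining sites with a second protease and add them to the construct first.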